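Bright specks persist near the top of a dye-loaded inner-ear hair cell even when its calcium falls, probably because dye is caught inside organelles. A measuring box that includes them reports too small a decline, so microscopists measure the lower half of the cell.

Fracture prediction has a related weakness. A calculator that asks only whether someone has broken a bone treats one break and several alike, and underestimates risk after several. In both cases, merging unlike components mutes the one of interest.

**Worked case**

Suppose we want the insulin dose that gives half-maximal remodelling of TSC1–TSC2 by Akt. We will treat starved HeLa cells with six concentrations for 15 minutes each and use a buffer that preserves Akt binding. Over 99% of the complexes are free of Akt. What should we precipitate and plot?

The free complexes resemble the persistent specks, while the bound ones, like the patients with several fractures, need their own estimate. Precipitating a subunit would compress a halving within the bound pool into a change of roughly 0.5% or less. The curve would look flat and yield no midpoint.

Clinicians can apply a correction factor, but multiplication cannot rescue a change smaller than blot noise. Instead, isolate the responding pool by pulling down Akt. Use pan-Akt and milligrams of lysate at every dose, including zero, with an IgG control. Confirm that TSC2/Akt stays steady, then plot the eluate's TSC1/TSC2 against dose and estimate the midpoint of its decline.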